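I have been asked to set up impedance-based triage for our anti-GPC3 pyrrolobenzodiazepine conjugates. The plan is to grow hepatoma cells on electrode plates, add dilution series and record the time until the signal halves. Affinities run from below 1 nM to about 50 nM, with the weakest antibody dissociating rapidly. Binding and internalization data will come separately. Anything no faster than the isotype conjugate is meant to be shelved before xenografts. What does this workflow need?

The shelving rule needs my attention first. Electrodes give me another readout of killing in culture, where a conjugate like our 50 nM one can be indistinguishable from isotype despite controlling tumors best at low doses. Background payload toxicity likely drowns out its targeted effect. My plates also cannot show tight binders lingering beside vessels or leaving the blood early.

So I need an animal check on the rule. I will take a conjugate marked for shelving that still binds specifically and internalizes, and compare it with the fastest killer and isotype in one xenograft model. Loading and molar dose must match.

A single high dose would conceal the difference. I will start with 2.5 and 0.8 mg/kg and move down if they tie. I will book seven weeks, since regrowth can take a month, and assess tolerability separately.

The deciding dose is one where the fastest killer only partly holds tumors. If the reject beats isotype there and lasts at least as long as that killer, the rule goes. Until then, I will shelve nothing on impedance alone.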